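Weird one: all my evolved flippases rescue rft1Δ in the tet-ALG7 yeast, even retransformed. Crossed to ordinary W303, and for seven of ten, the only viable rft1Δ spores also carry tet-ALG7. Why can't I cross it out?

Most likely those seven are weak flippases, and tet-ALG7 is a suppressor they need. Alg7 starts lipid-linked oligosaccharide synthesis, and the tet promoter may give less of it than the native one, even when fully on. A slow flippase could cope with that reduced supply, but at normal flux, unflipped intermediate would accumulate and tie up scarce dolichol phosphate. Retransforming the same strain wouldn't reveal this. The other three are probably your best enzymes.

Less likely, they need a separate suppressor near tet-ALG7. Simple linkage to rft1Δ doesn't fit, since the genes are far apart on chromosome II and separated in your other three crosses.

The quickest test is to put ALG7 with its own promoter on a CEN plasmid into all ten rescued strains, alongside empty vector and an RFT1-complemented control. If it sickens or kills just the seven, that's your answer. If they tolerate it, restore the native promoter at the locus, where continued growth would point to a linked suppressor. Also give your dissection plates a few more days and look under the microscope, since microcolonies from the missing spores would fit weak rescue.

I'd carry on with the three and build a shuffle strain with native ALG7 and rft1Δ covered by RFT1 on a URA3 plasmid. Introduce the variants on another marker and spot tenfold dilutions on 1 g/l 5-FOA for three to five days at 30 °C, with RFT1 and empty vector controls. A CPY blot will then rank the survivors by underglycosylation, without tet-ALG7 muddying the result.

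To salvage the seven, try a stronger promoter or a 2-micron vector, and failing that, evolve them another round in the shuffle strain so that they're selected at normal flux.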